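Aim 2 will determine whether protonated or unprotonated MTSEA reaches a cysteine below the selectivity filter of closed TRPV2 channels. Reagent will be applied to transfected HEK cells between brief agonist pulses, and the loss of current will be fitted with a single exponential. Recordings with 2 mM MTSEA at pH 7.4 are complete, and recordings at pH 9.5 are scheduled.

Rates at millimolar MTSEA may be nearly saturated, possibly because cysteine exposure is slow. Tenfold depletion of the active form may then only halve the rate, with little gain from additional thiolate, so pH alone cannot identify that form.

We will therefore cross both pH values with 2 and 0.1 mM reagent. Using measured pH and a pKa of 8.5, we will calculate each form's concentration C and regress τ on 1/C. The intercept will be estimated freely to test for saturation. We will favor the form that ranks all conditions along a single rising line.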